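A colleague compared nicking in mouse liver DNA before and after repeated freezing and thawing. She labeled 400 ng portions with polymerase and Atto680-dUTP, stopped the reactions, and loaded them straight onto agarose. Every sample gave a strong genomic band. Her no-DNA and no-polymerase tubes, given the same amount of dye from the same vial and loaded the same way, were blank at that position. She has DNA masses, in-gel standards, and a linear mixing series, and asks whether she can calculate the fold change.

A quick verdict that direct loading had inflated her bands would be mistaken. That problem arises when a dye-dUTP stock contains fluorescent impurities that run with genomic DNA, as is expected for CF680R and for some lots of Atto680. They add signal unrelated to incorporation and compress ratios, and the remedy is a P30 spin column before loading.

Her two control lanes settle the matter. They received the full dose of the same stock and were never purified, so comigrating material would have appeared in the lane without DNA. Anything clinging to DNA would have appeared in the lane without polymerase. Both are empty, while even her weakest sample is strong.

She should analyze the gel she has. For each band, she subtracts the no-polymerase reading and divides by the product of the calibration slope and the micrograms of DNA present. Dividing the freeze-thawed value by the starting value gives the relative change in nick labeling. Nothing needs repeating, although a new dye lot will need those same controls.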